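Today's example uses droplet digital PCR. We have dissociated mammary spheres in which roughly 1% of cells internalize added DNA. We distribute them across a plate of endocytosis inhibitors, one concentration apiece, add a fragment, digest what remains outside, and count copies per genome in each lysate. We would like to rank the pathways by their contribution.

Now, droplets count molecules beautifully, but can they tell you which cell supplied them? They cannot. Your drug can inhibit one cell in a hundred, and it can injure all hundred. DNA entering injured cells can survive the digestion, so a perfectly effective blocker may raise your count tenfold or more.

Write this down: R ≈ r + kd/f. The ratio to control equals the surviving share of true uptake, plus the newly leaky fraction d over the competent fraction f, weighted by k, a leaky cell's relative DNA load.

So before ranking anything, run dose series under the microscope. Get f from protease-stripped cells with fluorescent DNA inside, d from an impermeant dye added alongside the DNA, and k from relative brightness. Keep only doses where kd/f is much smaller than the drop you seek, then demand repeated decreases from independent drugs. Start over for each cell type, because the offending drugs change.

The damage explanation rests mainly on cell appearance, and the dye check is unvalidated. You can test both by sorting out dye-positive cells and seeing whether the excess disappears.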